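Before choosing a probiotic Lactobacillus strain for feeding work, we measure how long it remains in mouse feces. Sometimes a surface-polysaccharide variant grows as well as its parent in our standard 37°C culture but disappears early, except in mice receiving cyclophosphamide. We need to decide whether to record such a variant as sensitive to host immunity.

1. Compare variant and parent at 36, 37, 38 and 39°C in broth and on agar. Normal growth at 37°C can conceal failure at 38°C, which mice approach nightly.

2. Measure both groups' core temperatures day and night, because cyclophosphamide can cool mice by about 1°C.

3. If relative growth is better at treated temperatures, warm treated mice to match controls. Losing the rescue implicates cooling, an explanation so far suggested only by limited fungal work.

4. Before crediting immunity for any remaining rescue, consider the drug's effects on mucosa and microbiota.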